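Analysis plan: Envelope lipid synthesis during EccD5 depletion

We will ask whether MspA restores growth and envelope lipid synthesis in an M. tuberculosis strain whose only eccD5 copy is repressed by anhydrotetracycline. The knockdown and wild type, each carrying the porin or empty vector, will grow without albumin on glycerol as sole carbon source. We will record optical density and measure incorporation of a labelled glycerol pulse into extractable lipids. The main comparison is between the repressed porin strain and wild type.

Medium. The primary analysis will use only cultures grown with neither zinc nor copper added. Either metal, at the level in standard 7H9, inhibits this knockdown when it expresses MspA, whereas iron does not. In standard base the strain has a prolonged lag even without repression, so a lipid deficit there could reflect toxicity as well as incomplete rescue. A recipe lacking only copper would probably retain the problem through its zinc.

We will prepare the base ourselves, withholding ZnSO4·7H2O (normally 1 mg/L), CuSO4·5H2O (1 mg/L) and ferric ammonium citrate (40 mg/L). It will contain 0.5% glycerol and 0.01% tyloxapol, without sodium citrate or albumin-dextrose.

Preliminary check. We will compare the unrepressed porin and empty-vector knockdowns in standard and modified base, with antibiotics matched. Normal growth of wild type with MspA will not count as evidence that a medium is suitable, because that strain grows well where the porin knockdown lags.

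Growth rescue. All strains will then be grown in modified base with and without 100 ng/mL anhydrotetracycline. In this medium the porin knockdown grows approximately as well as wild type under both conditions, and the empty-vector knockdown remains inhibited by repression. We will verify that pattern before labelling.

Low yield. Wild type grows more slowly and reaches a lower density in this base. If material is insufficient, we will first pilot the return of 40 mg/L ferric ammonium citrate. The strain tolerates it, but it has not been shown to improve growth, so we will adopt it across all groups only if the pilot supports it.

Outcome. We will pulse cultures during active growth, sampling inhibited controls alongside them, and divide lipid-associated label by biomass and pulse duration. Restoration will be reported as the repressed porin strain's rate divided by that of anhydrotetracycline-treated wild type from the same batch of modified medium.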